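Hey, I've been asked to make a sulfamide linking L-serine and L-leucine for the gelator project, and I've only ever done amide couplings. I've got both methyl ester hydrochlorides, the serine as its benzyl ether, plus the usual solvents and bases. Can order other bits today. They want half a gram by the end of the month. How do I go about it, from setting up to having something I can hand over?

I'd make leucine's sulfamoyl chloride, then couple it cold. The usual oxazolidinone route needs long heating with base, which may scramble the α-centres, and a diastereomer mixture could gel quite differently. Order sulfuryl chloride, and allow a week. It reacts violently with water and is very toxic by inhalation, so use dry glassware, nitrogen and a hood, with supervision initially.

1. Heat the leucine salt (5 mmol) with sulfuryl chloride (16.5 mmol) in dry acetonitrile (2.5 mL), without base, at 60 °C to reflux for 24 hours. Vent the condenser through an alkali scrubber with a suck-back trap.
2. Evaporate, stir with dry ether for an hour, filter and concentrate. Use the crude chloride (roughly 4 mmol) directly.
3. Combine it with the serine salt (1.1 equivalents) in dichloromethane (29 mL). Cool in ice and add triethylamine (2.1 equivalents) last, dropwise.
4. Stir for 30 minutes at room temperature. Follow by TLC with permanganate.
5. Wash with 1 M HCl and brine, dry, evaporate and column in ethyl acetate/hexanes. A 50% overall yield gives about a gram.
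6. Dry overnight under vacuum, and hand it over with NMR and mass spectra (molecular weight 416.5). Check crude and purified material for doubled NMR signals, since the mass won't reveal a diastereomer.

Ask whether they want the benzyl removed. If so, use hydrogen and Pd/C in methanol, and make at least 750 mg first. Load your column dry, as the product may gel.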